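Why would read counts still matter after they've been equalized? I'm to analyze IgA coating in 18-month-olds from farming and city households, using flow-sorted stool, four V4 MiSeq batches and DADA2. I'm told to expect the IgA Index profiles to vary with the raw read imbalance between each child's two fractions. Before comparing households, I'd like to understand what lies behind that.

Ordinarily I'd rarefy and move on, but matching the final totals leaves the association with the original imbalance in place. Its cause is unknown. Denoising might strip more rare variants from the shallower library, and subsampling couldn't restore them. Or a fraction with little DNA might give both fewer reads and more contaminants. Differently imbalanced samples also come from different children, who may differ in batch and true coating.

I can proceed without settling that. I'll record log2(IgA+ reads / IgA− reads), check that household types overlap on it, test it by PERMANOVA, and model it alongside batch. That isn't a demonstrated gain in accuracy, and it could remove real biology.

If a conclusion turns on that term, I'll thin one side of deep, balanced pairs to my observed imbalances, staying above rarefaction depth, and rerun from denoising. Movement beyond repeat-rarefaction noise would prompt me to try equalizing reads before denoising. Otherwise I'll examine batch, biomass, blanks and IgA+ percentage.

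I'll report the household comparison with and without the term, and claim no mechanism.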